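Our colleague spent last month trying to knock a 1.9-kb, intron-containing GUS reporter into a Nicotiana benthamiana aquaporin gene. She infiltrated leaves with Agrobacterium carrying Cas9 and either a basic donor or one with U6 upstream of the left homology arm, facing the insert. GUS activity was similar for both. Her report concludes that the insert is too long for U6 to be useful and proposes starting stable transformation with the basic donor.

The conclusion goes beyond what she tested. It should read, "U6 gave no gain outside the left arm in the forward orientation." Placement can decide whether the same promoter does nothing or improves knock-in severalfold. Length is a weak explanation, because the purpose is to open the donor duplex, and polymerase III may not have to reach the far end to do that. Meanwhile, the basic donor could consume months of tissue culture without yielding a line.

She needs one more construct, with U6 outside the right arm and facing back toward the insert. As with the others, guide sites should bracket the complete module. She should infiltrate all three with the same Cas9 and guides, assay GUS two days later, and express each activity as a ratio to the basic donor. After three or more independent experiments, the best donor can go into transformation.

The right end is not established as better at every locus. If it wins here, she would still need an inactive-U6 control before crediting transcription.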